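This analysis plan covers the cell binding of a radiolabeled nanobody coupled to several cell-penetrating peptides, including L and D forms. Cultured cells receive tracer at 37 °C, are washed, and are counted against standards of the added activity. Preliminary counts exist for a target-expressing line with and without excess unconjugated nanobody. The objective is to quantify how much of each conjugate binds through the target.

**Design.** Every conjugate, including each stereoisomer, will be tested on positive and negative cells, each with and without blocker. Blocked negative cells are essential because unconjugated nanobody can displace some receptor-independent binding. Conventional subtraction would count that loss as specific, and neither empty wells nor a blocking plateau would expose it. A knockout of the same line is preferred. Cell amount, concentrations, duration and temperature will be matched, and cold acid washing will distinguish surface from internalized activity.

**Primary endpoint.** In percent of added activity, specific binding equals the blocker-induced decrease on positive cells minus the decrease on negative cells. Dividing by total positive-cell binding gives the specific fraction. Uncertainty will include all four measurements.

**Checks.** The unmodified tracer should block almost fully and barely bind negative cells. A higher blocked residual on positive cells will prompt blocker titration on both lines and an "approximate" label.

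**Reporting.** Values lacking negative-cell controls will be termed "blockable" and never presented as lower bounds. The report will note that the correction is unvalidated and that trace receptor on negative cells could cause overcorrection.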